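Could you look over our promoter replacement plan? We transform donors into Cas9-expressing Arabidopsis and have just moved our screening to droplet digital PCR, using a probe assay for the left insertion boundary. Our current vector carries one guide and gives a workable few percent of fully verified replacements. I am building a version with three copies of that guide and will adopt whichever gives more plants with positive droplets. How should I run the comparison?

Change the deciding measurement first. Droplets count one junction very accurately, but that junction also occurs in plants whose other end is wrongly repaired. Your vectors could tie on this assay while differing severalfold in usable replacements. The triple could well be the loser, because repeating an already efficient guide may add no cutting and can reduce precise repair.

Keep the current vector for production. If you still want to compare them:

1. Transform both into the same Cas9 stock together.
2. Measure indels in about twenty transformants each to see whether cutting rises.
3. Use droplets only to shortlist plants.
4. Amplify shortlisted DNA with primers beyond both homology arms, and confirm the complete replacement allele.
5. Compare precise plants out of all transformants screened, using Fisher's exact test.

Switch only if that last comparison favors the triple, remembering that a handful of events ranks constructs poorly. Added copies are mainly worth trying where one guide targets badly. Findings vary between labs, so let your own full-length counts settle it.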